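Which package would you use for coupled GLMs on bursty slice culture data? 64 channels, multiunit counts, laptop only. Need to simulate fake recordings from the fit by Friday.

I'd use NeMoS. Its PopulationGLM fits all channels together, it has spike history bases built in, and 64 channels is manageable on a laptop.

Start with 10 ms bins, Poisson observations, a softplus nonlinearity and five log-spaced raised cosines covering 200 ms. Drop channels below about 0.1 Hz, use ridge with LBFGS, and choose the penalty on held-out blocks of time. Add population activity filtered over roughly one and five seconds, so the model can learn burst termination and recovery. Twenty minutes of data gives a design matrix of about 300 MB in double precision.

Try a free run on day one, because good predictors can still explode or fall silent. The ordinary simulate method doesn't feed generated spikes back, so write a short NumPy loop that samples each bin and updates the history. Compare burst rate, duration and size with the recording. If activity runs away, cap rates near the observed maximum and strengthen the ridge. If bursts are too rare, weaken it or try refitting with both a saturating sigmoid and negative binomial counts, with shape r about five times the median channel's mean count per bin. Saturation allows a self-sustaining high state, and the extra empty bins seem to help end it. Simulate that fit with the same distribution, since Poisson sampling can prolong its bursts.

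Scikit-learn's PoissonRegressor, fitted per channel, is the easier choice if JAX gives you installation trouble. If nothing bursts properly by Wednesday, fit a Poisson HMM with three or four states in hmmlearn. You lose the coupling, but get stable, bursty recordings.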